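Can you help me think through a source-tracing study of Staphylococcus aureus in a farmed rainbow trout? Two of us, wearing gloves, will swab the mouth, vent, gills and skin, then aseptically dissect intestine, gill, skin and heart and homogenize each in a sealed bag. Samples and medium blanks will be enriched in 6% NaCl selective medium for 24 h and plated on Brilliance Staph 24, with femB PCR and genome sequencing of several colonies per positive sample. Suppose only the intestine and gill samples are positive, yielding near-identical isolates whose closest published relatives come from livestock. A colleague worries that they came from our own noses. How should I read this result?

If I imagine this attribution proving wrong despite clean blanks, I look first at dissection, which medium blanks never experience. One of you could shed S. aureus onto tissue, and enrichment would amplify it. But that requires a carrier of a livestock-type strain to contaminate two aseptically handled samples while missing every swab, the skin and the heart. Nasal strains usually belong to human-associated lineages, so I find that unlikely unless one of you has regular livestock contact.

I also wonder whether instruments carried bacteria from intestine to gill, which would give near-identical isolates. Changing instruments makes that unlikely, and it would only alter the number of positive sites. Gut and gill both meet material from feed and water, so a shared strain is natural, and homogenized gill can reveal bacteria that a swab misses.

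I would read this as S. aureus really present in the trout, probably of livestock origin, with your noses an unlikely source. Check that the genomes sit within an animal-associated clade and lack the human immune evasion genes, such as scn, and sequence your own nasal isolates if you do handle livestock. One fish cannot distinguish colonization from transient passage or establish the route, so I would sample feed and inflow water next.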